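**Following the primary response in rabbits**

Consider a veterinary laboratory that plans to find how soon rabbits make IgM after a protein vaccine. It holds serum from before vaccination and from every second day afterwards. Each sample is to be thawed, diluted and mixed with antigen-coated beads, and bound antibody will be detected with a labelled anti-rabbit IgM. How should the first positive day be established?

The earliest IgM will be weak, and these sera are unheated. In mouse bead assays, unheated serum at 1:20 reads roughly two- to tenfold low. Strong samples stay positive, but weak IgM reads negative, and dilution rescues only abundant IgG. This isn't established for rabbits, and results differ between labs, so check first. On one plate, run early bleeds and known negatives both as usual and at 1:20 after 30 minutes at 56°C. If heating separates them more clearly, date the response using heated sera, with cutoffs from identically heated and diluted negatives.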